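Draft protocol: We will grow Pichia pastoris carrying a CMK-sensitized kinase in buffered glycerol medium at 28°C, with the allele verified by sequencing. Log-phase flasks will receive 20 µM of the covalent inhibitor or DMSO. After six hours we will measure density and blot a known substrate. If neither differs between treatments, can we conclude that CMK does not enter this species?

Comments: An incorrect allele would be most people's first suspect, but sequencing removes it. The weakness is that both measurements come long after a single trigger. Given time, turnover can restore a disturbed system until it looks untouched. For example, silenced chromatin in yeast shuts out an induced polymerase early on, but seems to offer little protection after generations of exposure, possibly because the enzyme exploits momentary openings.

Your six-hour sample could likewise miss real inhibition, leading you to abandon a drug that enters perfectly well. In Saccharomyces liquid cultures, phosphorylation can start to recover within one cell cycle, probably because kinase synthesis continues as free CMK is lost. Plates can nevertheless stay inhibitory for days. The evidence is inconsistent across laboratories and does not cover Pichia, so test it as follows.

1. Spot threefold dilutions of mutant and parent on agar with 10 µM CMK or 0.1% DMSO. Compare colonies once the controls have grown, and titrate if unclear.
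2. In liquid, blot the substrate before dosing, at 15 minutes and at intervals through one doubling. A fall followed by a rise would show entry and recovery.
3. If recovery occurs and you need six hours, try redosing every 20–30 minutes, treat the parent identically and confirm inhibition by blot.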